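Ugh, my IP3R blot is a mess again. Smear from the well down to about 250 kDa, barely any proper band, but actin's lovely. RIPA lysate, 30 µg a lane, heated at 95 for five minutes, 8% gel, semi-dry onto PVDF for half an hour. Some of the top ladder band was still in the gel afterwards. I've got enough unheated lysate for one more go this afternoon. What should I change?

Don't boil it. IP3R is a large membrane protein that aggregates at 95 °C, which gives just that smear down from the well while actin looks fine. The leftover ladder suggests incomplete transfer too, but heating is the main suspect.

1. Thaw the lysate on ice with protease inhibitors and spin at about 16,000 g for 10 minutes at 4 °C. If it's stringy, shear the DNA first, since that also causes streaking.

2. Add sample buffer to a final 2% SDS and 50 to 100 mM fresh DTT, then warm at 37 °C for 20 to 30 minutes. If there's enough, load both 15 and 30 µg, as the lighter lane may be sharper.

3. Use a 6% gel or a 3 to 8% Tris-acetate gel with its matching buffer. If you only have 8%, run it until the 250 kDa marker is well into the resolving gel. Actin may run off, so use vinculin or total protein for loading.

4. Transfer wet in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS, which helps large proteins leave the gel. I'd use 30 V overnight in the cold room, but 100 V for two hours with good cooling is reasonable if you need it today. Remember to wet the PVDF in methanol first. If semi-dry is your only option, use the high molecular weight program, or about an hour on a conventional unit if its limits allow.

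Before blocking, stain the membrane with Ponceau and put the gel in Coomassie. Plenty of large protein left in the gel means transfer still needs work, although a trace of top marker is common.

You should get a band just above 250 kDa. If the smear above it persists, try room temperature sample buffer with 4 to 8 M urea next time. If the signal now trails below the band, suspect proteolysis and make fresh lysate.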